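When does a blank stain mean that nothing is there? In the hippocampus, standard paraformaldehyde treatment can leave neurons negative for nitric oxide synthase although they contain it. A few cells still shine, which is falsely reassuring. The fixative probably obscures the sites that antibodies need.

In mosquitoes, the same fixative can make guts full of malaria parasites appear clean with a surface antibody that works on unfixed guts. Here it probably distorts the recognised shape. Both stains confuse a change in the target's condition with its absence.

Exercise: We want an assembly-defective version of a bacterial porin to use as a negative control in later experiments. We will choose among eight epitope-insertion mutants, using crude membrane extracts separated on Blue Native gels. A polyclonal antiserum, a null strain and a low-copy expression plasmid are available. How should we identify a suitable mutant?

Solution: We are selecting for an absence among altered targets, and lost recognition can imitate that absence. Crude extracts invite antibody detection, where the insertion might distort one epitope, as suspected in the mosquito, and assembly might obscure others, as suspected of fixation in the brain. Our "negative" control could then make working channels. Unlike a fixative, the insertion cannot be left out, so we need independent readouts.

A polyclonal can give the same lone small band for a defective mutant and for one that forms the full complex. An anti-tag antibody may expose the difference, but can also fail. Probe duplicate blots with both, including wild type and the null. Then test complementation and record at least 100 bilayer insertion events across three membranes, with null extract as a control. Choose a mutant that shows only smaller forms with both antibodies and has correspondingly altered function.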